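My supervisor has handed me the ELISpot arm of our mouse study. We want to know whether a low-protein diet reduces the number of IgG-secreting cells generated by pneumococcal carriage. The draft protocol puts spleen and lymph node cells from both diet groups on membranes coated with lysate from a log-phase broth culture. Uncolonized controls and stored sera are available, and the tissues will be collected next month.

A cell makes a spot only if its antibody finds something on the membrane. These mice are responding to aggregates and biofilms, so broth lysate could leave many responding cells uncounted and mask a diet effect. I want biofilm and broth coatings side by side while the cells are fresh.

The strain comes first, as a poor biofilm former would defeat the purpose. I will stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve in acidified ethanol, and read at 595 nm. If ours is weak, I will include a strong former.

Next I will seed a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth with 0.5% yeast extract. It sits untouched for 24 hours at 37°C under 5% CO₂. Then I pour off the medium, wash gently twice with PBS, scrape into 1 mL PBS, and spin. The companion broth culture comes down at an optical density of 0.3–0.5.

Both pellets get Tris-buffered saline with 1% Triton X-100, deoxycholate, and SDS at 37°C until clear. I will match protein by BCA and check a stained gel. The ELISA coating condition, 2 µg/mL in PBS overnight at 4°C, is my starting point, though membranes may need more. Residual detergent must be low and equal, especially with live cells.

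Stored sera, titrated around 1:1,000 by ELISA, will tell me beforehand whether my lysates show a gap. An unencapsulated derivative will help assess capsule binding.

On harvest day, every mouse's cells go onto both coatings in serial dilutions. Uncolonized controls should give few spots. I will report both background-subtracted counts per million cells and their biofilm-to-broth ratio, unless broth counts approach background. Nasal colony counts will show whether diet changed exposure.

I am extending thin serum evidence to cells, and dish biofilms only approximate nasal growth. The paired wells will show whether the advantage carries over.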